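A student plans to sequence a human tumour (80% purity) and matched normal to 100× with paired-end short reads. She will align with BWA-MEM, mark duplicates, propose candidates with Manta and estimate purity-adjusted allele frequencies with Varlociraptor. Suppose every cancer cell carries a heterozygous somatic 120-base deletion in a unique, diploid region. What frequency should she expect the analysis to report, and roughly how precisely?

Cancer cells make up 80% of the sample, and each carries the deletion on one of its two copies. The contaminating normal cells are also diploid, so the deleted allele accounts for 0.8 × 0.5 = 0.40 of all copies at this locus. Given the correct purity, Varlociraptor estimates the frequency within the cancer cells, which is 0.40 / 0.8 = 0.50.

Reads crossing a 120-base deletion are often soft-clipped or split, so counting only alignments containing the full gap would underestimate its frequency. Here, however, Manta can assemble the breakpoints from those reads, and Varlociraptor evaluates reads against both the reference and deletion alleles while also using insert sizes. In unique sequence, with dozens of supporting fragments, detection should be straightforward and any remaining bias should be small beside sampling noise.

Precision therefore depends mainly on the number of informative fragments. Taking this as roughly 100, the binomial standard error of the raw fraction is √(0.4 × 0.6 / 100), or about 0.05. Dividing by the purity raises this to about 0.06. Additional informative read pairs spanning the deletion may narrow it somewhat.

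She should expect a somatic call, absent from the matched normal, with **a purity-adjusted allele frequency of about 0.50 and a standard error of roughly 0.06**, corresponding to an approximate 95% range of 0.38 to 0.62.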